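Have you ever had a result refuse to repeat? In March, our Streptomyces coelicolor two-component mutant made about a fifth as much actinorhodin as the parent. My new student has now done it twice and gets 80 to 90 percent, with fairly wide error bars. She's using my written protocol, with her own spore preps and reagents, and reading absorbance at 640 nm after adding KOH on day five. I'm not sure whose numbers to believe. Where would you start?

I'd start by comparing the raw parent and mutant values from March with hers, because the ratio hides whether her parent makes less or her mutant makes more. Both results may be real. Actinorhodin is notoriously sensitive to culture conditions, and my best bet is a difference in inoculum or medium, especially given her scatter.

- Inoculum and timing come first. Different viable counts change pellet size and production onset, and a merely delayed mutant can catch up by day five. Titre the spores, pregerminate them, inoculate equally at around a million per mL, and use identical flasks with springs.
- The medium is next. Two-component phenotypes often depend on phosphate, nitrogen or trace metals, so compare yeast extract lots, water and additions made after autoclaving. If one medium restores the effect, swap components to find out why.
- Her stocks may have changed. A mixed prep or suppressor could raise the mutant's output, while a degenerated parent would lower the baseline. Streak for single colonies, check the mutation and absence of the wild-type allele by PCR, and remake doubtful preps from the earliest frozen stocks.
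- The assay may be compressing the difference. Check that you both treat whole culture, since much of the pigment stays with the cells. Add KOH to 1 M final, spin hard, dilute to an absorbance below 1 and normalize to dry weight from a parallel sample.

The quickest check is for both of you to assay one split culture of each strain, which takes an afternoon. If you agree, cross your spores and hers with your medium and hers, using both strains in triplicate and sampling on days three, five and seven. Those 24 flasks will show whether the effect follows spores, medium or timing. Watch each other set up, since written protocols omit habits.

If the fivefold drop never returns, treat March as unconfirmed, and test an independent mutant and a complemented strain before building on it.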